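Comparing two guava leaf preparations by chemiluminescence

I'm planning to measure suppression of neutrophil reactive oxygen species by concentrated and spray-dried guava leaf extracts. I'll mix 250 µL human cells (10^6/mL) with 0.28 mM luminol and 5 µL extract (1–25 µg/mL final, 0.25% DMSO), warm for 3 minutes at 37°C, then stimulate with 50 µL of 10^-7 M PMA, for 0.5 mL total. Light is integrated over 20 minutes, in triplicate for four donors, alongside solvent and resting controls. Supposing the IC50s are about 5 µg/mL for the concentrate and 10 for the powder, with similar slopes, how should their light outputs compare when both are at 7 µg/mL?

Since 7 µg/mL lies above the concentrate's IC50 and below the powder's, the two preparations should fall on opposite sides of half-maximal light output. With full inhibition possible and a Hill slope near one, the fraction remaining is IC50/(IC50 + concentration), giving 5/12 for the concentrate and 10/17 for the powder.

One concern is that damaged neutrophils also emit less light, so toxicity could pass for antioxidant activity. To explain these curves, however, the extracts would have to disable about half the cells within 23 minutes at only 5–10 µg/mL. That is unlikely for a polyphenol-rich leaf extract, and 0.25% DMSO is well tolerated and matched in your control. A viability check at 25 µg/mL would cover it.

Polyphenols can also scavenge oxidants or inhibit myeloperoxidase, on which luminol emission largely depends. This could account for much of the suppression, so less light needn't mean less NADPH oxidase activity. It doesn't alter your comparison, though, because those effects are already included in IC50s measured by the same assay.

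At 7 µg/mL, expect the concentrate to give less light: roughly 42% of the stimulated solvent control, against 59% for the powder, after subtracting resting background. The concentrate would therefore emit about 0.7 times as much as the powder. Steeper curves would widen the gap, to roughly 34% versus 67% at a slope of two, while preserving the order.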